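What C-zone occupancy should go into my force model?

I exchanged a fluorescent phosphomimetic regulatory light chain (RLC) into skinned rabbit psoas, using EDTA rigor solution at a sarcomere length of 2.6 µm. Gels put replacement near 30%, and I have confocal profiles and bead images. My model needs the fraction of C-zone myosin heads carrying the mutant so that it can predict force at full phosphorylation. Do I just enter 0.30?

**Best answer**

That is probably too high, which would understate the effect per modified head. In rigor, RLC enters preferentially outside filament overlap, apparently because easy access matters more than any loosening by cross-bridge strain. Your gel averages over that bias.

Overlap starts at half the exchange sarcomere length minus the thin-filament length, or 1.3 − 1.1 = 0.2 µm from the M-line. Much of the proximal P-zone was exposed, while the C- and D-zones lay in the crowded lattice.

Get the point spread function from your beads and convolve it with a model that has a separate density, ρ, in each zone. Fit this to total intensity, starting with 10% nonspecific binding, and compare it with a uniform fit, since blur alone dims the filament tips. Then calculate:

C-zone occupancy = 0.30 × ρC / mean ρ.

Weight the mean by the number of heads in each zone. If you also need head conformation, use intensity-normalized polarization.

Labs disagree about this bias, so let your own profiles decide how much correction is warranted.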